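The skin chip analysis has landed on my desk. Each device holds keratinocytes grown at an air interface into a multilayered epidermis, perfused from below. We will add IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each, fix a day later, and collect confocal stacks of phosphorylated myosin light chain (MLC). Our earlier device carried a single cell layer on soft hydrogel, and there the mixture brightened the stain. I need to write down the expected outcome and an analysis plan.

The brightness in a stack comes from whichever structures hold phosphorylated myosin. In our old device, those were largely stress fibers attached to matrix adhesions, which inflammation enlarges. In the new one, cells above the basal layer rely on junctions, and their border signal seems to build as they differentiate. These cytokines impair both junctions and differentiation. That explanation is unproven, but the outcome to expect is lower phospho-MLC at 24 hours. The old hydrogel offers no reassurance, since monolayers show a rise even at 0.5 kPa.

My plan has six steps.

1. I will map untreated chips first, looking for cytoplasmic phospho-Ser19 MLC, strongest basally, and phospho-Thr18/Ser19 outlines around spinous and granular cells.
2. I will record my prediction that both signals fade and the outlines break up.
3. I will measure background-subtracted mean intensity through the epidermis, then inspect each layer and its border continuity. Each device type gets its own treated/control ratio. Independent pilot chips will supply the effect size.
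4. I will stain E-cadherin, β-catenin and keratin 10, adding a 48-hour point when junctional protein loss is clearer. Transcripts could miss that loss.
5. I will divide nuclear YAP by adjacent cytoplasmic YAP, both background-subtracted. This ratio should rise and junctions should deteriorate in both devices, so neither tells me what myosin did.
6. I will compare inhibitors to separate junction effects from motor effects. KD025 at 20 μM can protect junctions and limit nuclear YAP with little change in tissue diphosphorylated MLC, though it may act off target. Blebbistatin and Y-27632 need drug-only controls, since they themselves disrupt junctions and raise nuclear YAP in monolayers.

If the chips dim, I will confirm stimulation through IL-8 in the outflow and brighter parallel monolayers. Evidence for the reversal comes mainly from staining one cell line, so our pilot must confirm it, and I will make no claims about force.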